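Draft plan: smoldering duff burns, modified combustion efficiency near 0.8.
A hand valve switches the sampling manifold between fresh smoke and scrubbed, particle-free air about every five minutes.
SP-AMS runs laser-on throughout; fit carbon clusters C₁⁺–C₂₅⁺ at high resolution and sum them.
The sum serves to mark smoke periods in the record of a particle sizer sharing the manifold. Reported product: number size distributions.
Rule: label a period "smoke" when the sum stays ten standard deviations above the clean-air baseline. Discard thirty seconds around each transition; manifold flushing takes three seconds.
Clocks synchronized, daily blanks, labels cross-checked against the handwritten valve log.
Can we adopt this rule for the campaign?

Duff smoldering at a combustion efficiency near 0.8 produces mostly organic aerosol and very little black carbon. The laser is there to vaporize absorbing refractory particles, so it may have little to act on, and the larger carbon clusters could stay near baseline. Would the sum then miss the smoke?

That depends on what else makes these ions. In the usual configuration, the heated tungsten vaporizer remains in place with the laser on and vaporizes organic particles whether or not they contain soot. Electron ionization then fragments those organics, giving some C₁⁺ and other small carbon ions. These would interfere with a black carbon measurement, but here they come from the very smoke you want to mark. At fresh smoke loadings, they should lift the sum well above baseline. An instrument with that vaporizer removed would be less certain to respond, but nothing suggests that arrangement, and the valve log comparison would expose missed periods.

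What does the scrubber do besides supply clean air? It may change carbon dioxide and humidity, shifting the small gas contribution to C₁⁺. The inlet strongly discriminates against gases, however, and any extra carbon dioxide in the smoke follows the same valve schedule, so it would not reverse the labels.

The manifold walls and vaporizer can retain sticky organics and release them after a switch. Could that make clean air look smoky? Vapors released from tubing are poorly sampled, and slowly decaying vaporizer background is largely removed by the instrument's normal background subtraction. The thirty-second exclusion comfortably covers a three-second flush, while daily blanks track accumulating contamination.

Turning the valve by hand adds pressure transients and irregular timing. The transients fall within the discarded window, and synchronized clocks let the labels follow the actual switches. Finally, the laser destroys particles only inside the SP-AMS, so it cannot alter what the sizer receives.

The sum only has to separate smoke from particle-free air, and no reported quantity depends on its representing soot. Adopt the rule as drafted.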